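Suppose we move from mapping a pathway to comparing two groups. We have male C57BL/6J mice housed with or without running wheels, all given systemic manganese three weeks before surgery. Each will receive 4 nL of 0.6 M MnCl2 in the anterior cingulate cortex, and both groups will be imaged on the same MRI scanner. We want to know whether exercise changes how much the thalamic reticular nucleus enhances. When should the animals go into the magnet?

Most people would scan both groups once at 24 h, but that comes too late to capture this nucleus's earlier signal. After this injection it enhances by 6 h and then fades, while other regions keep gaining. Identical timing doesn't protect your comparison, because an early difference between runners and controls could vanish overnight. A workable schedule, though not a proven best, is to scan before injection and at 30 min, 6 h and 24 h. Divide the nucleus's normalized intensity by its 30 min value, and compare the groups at both delayed times.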